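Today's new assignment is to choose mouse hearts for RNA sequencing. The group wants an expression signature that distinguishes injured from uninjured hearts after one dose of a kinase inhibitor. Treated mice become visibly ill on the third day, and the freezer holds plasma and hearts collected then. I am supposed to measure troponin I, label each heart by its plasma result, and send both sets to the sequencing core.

Everything depends on those labels, and I doubt this plasma can supply them. A mouse could have released troponin while looking perfectly well, then cleared it before falling ill. I would put its damaged heart in the uninjured set and blur the signature. Checking a standard stained section would not settle it, since light microscopy can miss the damage.

I will request new groups at roughly 24 and 48 hours, and at 6–8 hours if we can afford them. Each needs vehicle mice collected alongside it, all bled alike without a needle in the heart. From every mouse I will keep plasma, tissue for RNA and a piece in glutaraldehyde for electron microscopy. Then I will compare hearts from mice with clearly raised troponin against same-hour controls. Frozen day-three hearts with normal plasma get labeled "injury unknown."

Experience elsewhere is thin and conflicting: the rise may be gone after 36 hours or still obvious at 48. A small molecule could differ again, so I want our own time course before we pay for sequencing.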